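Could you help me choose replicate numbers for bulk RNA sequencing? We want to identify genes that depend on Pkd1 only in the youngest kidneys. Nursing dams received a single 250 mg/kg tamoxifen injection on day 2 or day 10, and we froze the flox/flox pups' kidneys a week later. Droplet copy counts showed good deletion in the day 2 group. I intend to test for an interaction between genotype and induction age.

Before buying libraries, measure Pkd1 deletion in both groups. Expect perhaps a quarter of alleles early but only about 1% late, a gap that could produce your interaction by itself. Those expectations rest on thin evidence, and copy counts can miss deletion when excised circles persist.

Run a calibrated recombined-junction assay at both ages alongside uninduced controls, collecting at least 100 positives per induced sample. For flox/flox pups, percent deletion is 100 × junction copies/outside-reference copies. If the groups differ substantially, pilot lower early doses until deletion is comparable, then size the sequencing experiment.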